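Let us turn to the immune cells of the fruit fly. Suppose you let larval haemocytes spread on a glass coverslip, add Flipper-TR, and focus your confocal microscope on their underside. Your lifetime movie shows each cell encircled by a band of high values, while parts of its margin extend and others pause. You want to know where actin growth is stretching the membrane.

You would expect that band even without pushing. Membrane stuck to glass reads about 0.25 ns below free membrane, and your slice catches free membrane turning upward at the margin. That gives a 1–2 µm rim, even where edges pause or retreat.

So look further in. Plot lifetime over about 10 µm, then subtract the profile of similarly shaped cells with actin dynamics arrested. Pushing appears as a roughly straight decline beyond the rim. These sizes come from mammalian cells, so use your arrested haemocytes to check the rim's width.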